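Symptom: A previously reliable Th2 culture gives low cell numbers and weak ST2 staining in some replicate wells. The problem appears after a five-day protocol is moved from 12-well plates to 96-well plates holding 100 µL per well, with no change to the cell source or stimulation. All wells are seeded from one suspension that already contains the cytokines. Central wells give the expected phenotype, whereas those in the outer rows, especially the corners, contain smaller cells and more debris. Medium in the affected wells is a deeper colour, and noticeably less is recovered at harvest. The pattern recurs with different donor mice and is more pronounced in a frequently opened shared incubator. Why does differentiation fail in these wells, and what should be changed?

The outer wells are almost certainly evaporating. Losing a few tens of microlitres from 100 µL concentrates salts and waste enough to stunt or kill activated T cells, and ST2, which appears late in differentiation, suffers with them. Corners are most exposed, and every door opening lowers the humidity.

Use only the inner 60 wells, and fill the perimeter with 200 to 250 µL of sterile water or PBS. Raise the culture volume to 200 µL at the same cytokine concentrations, and feed or split around day three with cytokine-containing medium. Keep the water pan full and put plates at the back of the quietest incubator available.

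If you need all 96 wells, use plates with a fillable moat or a gas-permeable seal designed to limit evaporation. A vented box lined with wet sterile gauze also helps. Should losses persist, move to 48-well plates with 500 µL per well.

To confirm the fix, incubate medium-only plates in the old and new arrangements for five days, then compare volumes in the central and outermost test wells, aiming for losses below about 5 to 10%. Spread conditions across positions in future, and repeat earlier comparisons in which one treatment sat mainly along an edge.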